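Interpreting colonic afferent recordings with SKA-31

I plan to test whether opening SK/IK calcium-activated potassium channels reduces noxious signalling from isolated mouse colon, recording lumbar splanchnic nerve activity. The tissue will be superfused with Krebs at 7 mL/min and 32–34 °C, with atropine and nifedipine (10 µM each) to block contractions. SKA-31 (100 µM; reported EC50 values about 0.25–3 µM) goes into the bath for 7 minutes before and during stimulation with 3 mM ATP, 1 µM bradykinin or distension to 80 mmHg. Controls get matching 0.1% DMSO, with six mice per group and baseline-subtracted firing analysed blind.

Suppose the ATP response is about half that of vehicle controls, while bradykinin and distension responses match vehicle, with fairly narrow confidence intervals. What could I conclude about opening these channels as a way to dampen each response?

Our electrode counts spikes, which should fall if extra potassium conductance opposes the depolarisation from a stimulus. Could the two unchanged responses mean that SKA-31 was inactive or never got in? We would then expect an unchanged ATP response too, yet it halved with the same exposure. The bath also holds roughly 30 to 400 times the EC50, and these stimuli excite overlapping afferent populations, so failed delivery is a poor explanation.

What else could lower ATP-evoked firing? Muscle relaxation is unlikely to matter with contractions already blocked, and general nerve depression should also reduce the other responses. A more selective off-target action remains possible at 100 µM, so reversal with apamin plus TRAM-34 would firm up the attribution. Still, SKA-31 increases the channels' calcium sensitivity, so an effect that depends on the stimulus fits its known action.

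We can conclude that SKA-31 dampens ATP-evoked signalling, most likely through SK/IK opening, while the same active treatment does not appreciably reduce responses to 1 µM bradykinin or distension to 80 mmHg. Those are informative negatives, within the confidence intervals. In this preparation, opening the channels this way looks useful against the ATP response but unpromising as a general brake on noxious signalling.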